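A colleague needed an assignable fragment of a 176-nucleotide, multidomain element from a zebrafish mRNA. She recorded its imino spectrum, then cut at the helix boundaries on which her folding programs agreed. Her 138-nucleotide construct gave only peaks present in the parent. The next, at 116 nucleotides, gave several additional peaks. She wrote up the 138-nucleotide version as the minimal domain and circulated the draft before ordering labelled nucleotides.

The draft has not shown that this domain is minimal. The additional peaks count against one pair of ends only. A severed helix may have left a strand that pairs elsewhere, and cutting further could bring the native fold back. Agreement among programs does not establish the boundaries either.

Before buying label, she should build a ladder by removing successive 10-nucleotide blocks from both ends, counting any transcription additions. She should then cross the primers to obtain asymmetric pieces, going well below 116 nucleotides. Buffer and temperature must match the reference. Any clear new peak is suspect, as is the loss of a parent peak that a shorter piece retains.

If one piece has extra signals and its shorter neighbour lacks core signals, the answer may lie between them. She should restore nucleotides singly to the shorter one, then try shortening its other end. One residue can decide the fold, although how often is unknown. Her shortest clean match needs an imino NOESY comparison with the parent and, if possible, an activity assay.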